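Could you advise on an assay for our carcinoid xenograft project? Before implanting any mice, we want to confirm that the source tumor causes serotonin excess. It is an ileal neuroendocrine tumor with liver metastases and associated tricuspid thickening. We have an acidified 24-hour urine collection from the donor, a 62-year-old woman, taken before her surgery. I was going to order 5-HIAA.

Urinary 5-HIAA arises when serotonin is broken down through monoamine oxidase and the product is excreted. In mice with secreting liver tumors it can barely move, possibly because they also use glucuronidation, making urinary ln(serotonin/creatinine) the better readout. Your urine comes from a woman, however, and oxidation dominates in people. Order 5-HIAA as planned, review her diet and medicines, and compare daily excretion with the laboratory's reference range. Reports in mice are mixed, so check both analytes once you have engrafted animals.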